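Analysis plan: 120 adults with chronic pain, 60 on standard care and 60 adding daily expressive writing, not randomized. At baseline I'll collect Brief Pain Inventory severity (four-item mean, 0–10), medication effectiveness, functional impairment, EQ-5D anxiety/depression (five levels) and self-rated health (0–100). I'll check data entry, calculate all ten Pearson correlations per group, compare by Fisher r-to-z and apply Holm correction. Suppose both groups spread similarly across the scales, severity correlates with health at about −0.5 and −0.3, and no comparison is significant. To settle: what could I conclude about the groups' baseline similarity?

Pearson's r describes how closely two scores move together, regardless of their average levels. Fisher's transformation puts correlations on a scale where, with 60 people per group, their difference has a standard error of √(2/57), or about 0.19.

Correlations of −0.5 and −0.3 transform to −0.55 and −0.31. The gap of 0.24 gives z ≈ 1.3 and p ≈ 0.2 before Holm correction, with a 95% interval of roughly −0.13 to 0.61 on the transformed scale. Sampling variation could easily produce it.

Could the bounded, coarse scores distort these comparisons? Five-level scoring weakens correlations somewhat, but creating a group difference would require something like one group bunching at a floor or ceiling. Both groups use the same instruments and spread similarly, so they share that weakening. Severity and health are also finely graded, and there is no significant difference to explain away. Pearson and Fisher are adequate here.

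I can conclude that I detected no baseline difference in how the five measures relate to one another, and that worse pain accompanies poorer health in both groups. That falls short of equivalence, because the interval includes sizeable differences. Whether the groups start at similar levels is a separate question, answered by the baseline table of means, category proportions and standardized differences.

For the write-up: "None of the ten baseline correlations differed significantly between groups after Holm correction, although moderate differences cannot be excluded."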